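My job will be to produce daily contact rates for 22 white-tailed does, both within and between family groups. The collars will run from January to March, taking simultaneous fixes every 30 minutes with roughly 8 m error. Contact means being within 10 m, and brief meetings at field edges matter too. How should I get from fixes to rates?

Brief meetings call for filling the gaps, but the standard models treat each individual alone, and my threshold barely exceeds the noise. Estimates adjusted separately need not preserve the small distance between them.

That is probably why interpolation, though it finds rare encounters, can cut rates between companions. Most deer pairs may gain, yet a doe and her daughter could lose more than they recover, and an overall average would hide it.

So I will calculate rates twice, from raw fixes and from fitted tracks on a common one-minute grid. After reducing the latter to 30-minute windows, I will compare each pair's two rates, sorting gains and losses by whether the does share a family. I will also check fitted distances at the moments of recorded contact. Interpolation will supply the rare links, and wherever it erases family contacts I will give the raw rate as well.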